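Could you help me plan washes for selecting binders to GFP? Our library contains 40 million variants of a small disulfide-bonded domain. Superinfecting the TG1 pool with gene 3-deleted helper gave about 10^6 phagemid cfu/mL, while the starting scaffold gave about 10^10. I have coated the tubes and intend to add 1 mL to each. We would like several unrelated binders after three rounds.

Remake the input before choosing washes. One milliliter holds at most 2.5% of your clones, so most potential binders would never enter a tube. Harmful variants may be reinfecting your F-positive producers, although that cause is unconfirmed.

Extract the plasmid pool from TG1 grown without helper. Electroporate it into F-negative DH5alpha that already maintains the helper plasmid, aiming for 120 million transformants, and produce overnight at 32°C under both antibiotics. Check on TG1 that the titer reaches 10^10 cfu/mL, or 250 copies per clone per tube. Recover each eluate in TG1, then repeat the DNA transfer.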